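How do you tell a cell that can't respond from one that hasn't been prepared to? Certain T cells from the mouse gut make almost no interferon-γ under standard stimulation. Give them three hours with the immune messenger IL-23 first, and the same stimulation reveals clear producers. Another primer, IL-12, reveals fewer, possibly because the cells remain tuned to IL-23. An ability that shows only alongside a second signal gets scored as absent when we leave that signal out.

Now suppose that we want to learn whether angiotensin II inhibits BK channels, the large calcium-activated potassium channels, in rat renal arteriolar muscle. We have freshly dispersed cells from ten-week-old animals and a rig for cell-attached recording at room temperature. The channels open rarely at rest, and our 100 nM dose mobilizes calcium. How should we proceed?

Adding the hormone to a resting cell would resemble stimulating an unprimed T cell. The capacity we're after is inhibition, and the missing preparation is high calcium, which supplies openings to inhibit. Without it, we would see no change and dismiss a real pathway.

The match is incomplete, though. Our hormone raises calcium itself, opposing its own inhibition, so the preparatory signal must stay on and exceed anything the hormone produces. Why not remove calcium instead? Because the channels would stay quiet, and we might disable the calcium-dependent phospholipase that carries the message.

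So use a bath containing 1.8 mM CaCl2, and apply 1 µM ionomycin, which lets calcium in and raises activity about tenfold. Once successive stretches of recording agree, add angiotensin II without withdrawing the ionomycin. Measure the fall from that plateau, run vehicle controls for rundown, and image calcium to verify that it climbs no higher.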